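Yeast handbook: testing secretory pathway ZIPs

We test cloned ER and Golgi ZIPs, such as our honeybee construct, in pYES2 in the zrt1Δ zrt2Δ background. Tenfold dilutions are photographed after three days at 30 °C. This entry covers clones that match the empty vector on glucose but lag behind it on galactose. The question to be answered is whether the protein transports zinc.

An organellar ZIP changes two pools at once, lowering luminal zinc while raising cytosolic zinc. The rise may inhibit even this host, so slow growth cannot simply be blamed on depletion or expression toxicity.

1. Spot both strains on galactose with and without 20 µM TPEN. This is the key test, because TPEN chelates zinc inside cells. Decrease it if the vector strain struggles.
2. Compare the ZIP strain with itself across plates. Real improvement argues against expression burden, whereas a smaller gap may only mean an inhibited control.
3. Optionally, include 3 mM ZnCl₂. Poorer growth supports a TPEN rescue but alone could be additive stress. Better growth suggests organelle depletion.
4. Check induced cultures against the vector. ZRT1 promoter-luciferase should fall as cytosolic zinc rises. Alkaline phosphatase should fall with secretory zinc, so read p-nitrophenyl phosphate hydrolysis at 405 nm using equal lysate protein.
5. Record TPEN rescue as "consistent with zinc transport into the cytosol," and no response to either additive as "unresolved." The approach rests on indirect evidence from a single ZIP, so a transport-dead mutant is a worthwhile control.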